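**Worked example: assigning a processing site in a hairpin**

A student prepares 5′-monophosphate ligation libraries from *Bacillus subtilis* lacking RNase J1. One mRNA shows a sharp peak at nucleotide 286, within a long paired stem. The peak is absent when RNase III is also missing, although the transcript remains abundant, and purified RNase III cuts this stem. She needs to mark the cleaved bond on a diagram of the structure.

Peaks in these libraries arise when an adapter is joined to many RNA molecules bearing a monophosphate at the same 5′ position. Removing RNase J1 helps such fragments accumulate.

Interpretation depends on the end that the nuclease makes. EndoA and the glmS ribozyme produce hydroxyl ends, which become ligatable in this background after losing two nucleotides, so their peaks lie downstream of the cut. The enzyme here is RNase III. Its product carries a monophosphate from the start and is captured directly, so the ordinary reading applies.

First confirm the peak. Divide its count by the 90% winsorized mean of the 50 nt downstream, leaving out the closest two. Reasonable starting requirements are a ratio exceeding 7.5 and more than 10 reads per million coding-sequence reads. Check that its loss without RNase III persists after normalization to local transcript abundance.

Then take nucleotide 286 as the first base of the downstream product. The student should draw her arrow between 285 and 286, with no offset.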